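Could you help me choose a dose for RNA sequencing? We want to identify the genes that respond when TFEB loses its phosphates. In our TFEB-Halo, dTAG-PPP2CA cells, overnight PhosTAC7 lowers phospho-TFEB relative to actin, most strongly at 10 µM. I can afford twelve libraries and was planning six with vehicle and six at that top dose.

Hold the libraries, because you might be profiling TFEB loss. Chloroalkane bridges like PhosTAC7 can deplete TFEB-Halo dose-dependently without detectable dephosphorylation. Reblot for total TFEB, scoring total/actin and phospho/total in matched lines carrying active phosphatase, inactive H118Q or dTAG alone. Sequence only a dose where a shift or reduced phospho/total requires compound and active enzyme. If the band fades in place in all three, move TFEB to bromoTAG and try non-covalent BDPIC, 100 nM for two hours. The same phosphatase works rapidly through that bridge, but verify each new pairing before sequencing.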